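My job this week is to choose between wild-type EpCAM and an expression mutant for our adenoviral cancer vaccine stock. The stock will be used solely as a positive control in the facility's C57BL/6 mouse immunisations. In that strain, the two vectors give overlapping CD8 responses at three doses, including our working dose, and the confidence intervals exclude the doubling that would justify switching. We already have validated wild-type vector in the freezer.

Would this tie mislead me? It could if I were choosing an antigen for other platforms or for people, because adenovirus may supply so much antigen per cell that an advantage stays invisible in mice. But this stock will only ever be an adenoviral control in the strain already tested. The comparison measured exactly the performance I need, and a win as mRNA or in human cells would not change my choice. I'll file the ratio and confidence interval at our working dose, keep the wild-type stock, and drop the mutant.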